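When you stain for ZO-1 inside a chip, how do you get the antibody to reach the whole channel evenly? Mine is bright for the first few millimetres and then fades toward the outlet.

Keep the antibody moving, or refill the channel several times. A channel holds only a few microlitres to a few tens, so the first cells can use up the antibody as it enters, and diffusion won't even that out over millimetres.

After fixing, permeabilize with 0.1% Triton X-100 for 10 to 15 minutes and block with 2 to 5% BSA for an hour. Push through 100 to 200 µL of primary briskly but gently, starting around 1:100, then repeat from the outlet end. Leave a filled pipette tip in each port and rock overnight at 4 °C in a humid box, with the channel along the direction of tilt. Perfusing at about 1 µL per minute also works. Load the fixative, Triton and secondary just as thoroughly, fill both channels if there are two, and join drop to drop to avoid bubbles.

To confirm the cause, load a spare chip from the outlet. If the gradient reverses, it's delivery, and doubling the antibody concentration should help if mixing isn't enough. If it stays put, check DAPI and phalloidin for poorer cells downstream, and take a z-stack at each end, since a slightly tilted chip easily moves the thin ZO-1 band out of focus. As a last resort, cut out the fixed membrane and stain it in a well.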